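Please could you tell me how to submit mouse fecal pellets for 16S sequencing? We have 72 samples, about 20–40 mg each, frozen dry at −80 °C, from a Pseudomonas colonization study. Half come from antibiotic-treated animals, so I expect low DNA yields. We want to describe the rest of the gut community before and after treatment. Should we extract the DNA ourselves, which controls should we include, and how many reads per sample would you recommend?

I'd send the frozen pellets to a core experienced with low-biomass samples and have them extract, unless you already do this routinely. Ask for bead beating with a kit such as QIAamp PowerFecal Pro, elution in about 50 µL, and fluorometric quantification. Your pellets are large enough.

Ship overnight on dry ice in labeled screw-cap tubes, with a sheet listing mouse, cage, treatment, time point and weight. Mention the Pseudomonas, since it affects biosafety paperwork, and ask them to randomize groups across batches.

Include these controls, all sequenced:

- One extraction blank per batch, and at least three overall, will identify reagent contaminants.
- A no-template control on each PCR plate will reveal contamination during amplification.
- A whole-cell mock community, both neat and diluted, will show extraction bias and performance at low input.

Request V4 sequencing with 2 × 250 bp reads, targeting 50,000 read pairs per sample. About 20,000 after filtering is usually ample, but Pseudomonas may dominate treated samples, so go to 100,000 if you expect that. Ask them to sequence low-yield samples even if they miss the usual cutoff.

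I'd also add total 16S qPCR, normalized to pellet weight, because proportions alone can't distinguish a bloom from the loss of everything else. Have leftover DNA returned, and account for cage in your analysis.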